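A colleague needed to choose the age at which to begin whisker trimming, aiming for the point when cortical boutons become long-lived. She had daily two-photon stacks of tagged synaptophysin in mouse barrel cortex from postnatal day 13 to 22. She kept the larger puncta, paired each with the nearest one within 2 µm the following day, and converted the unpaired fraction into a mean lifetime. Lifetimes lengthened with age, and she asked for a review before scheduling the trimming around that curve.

These lifetimes are likely to be too short, probably most of all in the youngest mice, so the curve could point to the wrong trimming date. A punctum that slides beyond 2 µm has been recorded as dead. Developing puncta move, divide and fuse within minutes, and selecting larger ones does not help enough because they also move. Since travel declines with age, apparent lifetime can rise even if true elimination never changes.

She should set the lifetime curve aside. Its bias has not been measured, so no correction factor is available.

Instead, she should count all puncta in the same volume each day with fixed settings, omitting sessions with bone regrowth or altered punctum brightness. Plotting 100 × (D₂ − D₁)/D₁ for each field, where D is count/volume, will reveal periods of net gain or loss.

At candidate ages, she should collect stacks every 30 seconds for up to 30 minutes and score movement, splitting and merging. Trimming can then be timed to a density plateau or falling mobility, although neither establishes bouton lifetime.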